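Whatever a model wrongly takes as given distorts what it estimates.

Dividing a rat's wait between meals by the last meal's size assumes an initially empty gut and no baseline wait. Delay due to earlier food is credited to the latest meal, so snacks tend to look unusually satisfying.

Describing a brain scan with few networks dictates how many signals exist. Distinct signals are probably merged, producing spurious connections. In both cases, the analyst's assumption comes back looking like a finding.

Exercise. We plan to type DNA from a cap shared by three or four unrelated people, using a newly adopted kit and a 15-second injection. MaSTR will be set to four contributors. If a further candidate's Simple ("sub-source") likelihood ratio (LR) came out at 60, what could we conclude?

Solution. The contributor number is dictated, like the empty gut or the network count, although here it may be too large. A surplus component probably offers chance matches that shift position between loci. Overcounting can lift non-contributors' Simple LRs above 1, so 60 might implicate a stranger. With this kit, that remains a suspicion.

Conclude nothing until you have the Overall LR at both counts. Though labelled "sub-sub-source", it tests contribution by averaging whole-profile LRs over positions, and should keep strangers below or near 1. Check this by analysing known three-person mixtures as four with the new kit, and disclose any conclusion that depends on the count.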